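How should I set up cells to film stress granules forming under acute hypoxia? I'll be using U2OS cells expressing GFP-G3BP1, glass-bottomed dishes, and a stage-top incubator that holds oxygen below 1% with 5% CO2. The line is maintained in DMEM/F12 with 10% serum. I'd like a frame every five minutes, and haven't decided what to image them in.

People tend to choose an imaging medium for low background and healthy cells. But you want to watch cells react to hardship, and something supplied for their welfare can keep that reaction from starting.

Check the label for sodium pyruvate. Your DMEM/F12 has about 0.5 mM, and some imaging formulations contain it too. It can prevent hypoxic granules in glioblastoma cells, perhaps as an antioxidant. Whether U2OS cells share that sensitivity needs testing, but you risk hours of diffuse fluorescence and blaming the incubator.

About an hour before lowering oxygen, rinse into high-glucose DMEM with glutamine, 10% serum and no pyruvate. Film for two hours initially, without opening the lid. On the first attempt, also image dishes in growth medium and in the new medium supplemented with 1 mM pyruvate, and repeat all three in normal oxygen. If the supplement cuts the hypoxic response, leave it out of every later film.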